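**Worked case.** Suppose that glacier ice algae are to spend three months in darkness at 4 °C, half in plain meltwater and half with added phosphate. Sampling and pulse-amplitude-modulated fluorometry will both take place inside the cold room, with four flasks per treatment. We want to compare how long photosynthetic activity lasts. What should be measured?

Warming during measurement is the obvious worry, but the samples never leave the cold room. The harder issue is that a convenient signal may be much easier to preserve than the outcome of interest. Protection then looks better than it is. A trace of additive, for instance, can stop light scattering from rising in a thawed protein solution although nearly all the protein has already clumped.

The convenient signal here is Fv/Fm, which asks nothing of the cells under sustained light. It could make both treatments seem to preserve activity after both had lost it.

In these algae, the ratio can remain near 0.5, a normal field value, when electron transport is undetectable. Therefore follow five minutes or more of dark adaptation with a rapid light curve, initially and then weekly. At each irradiance E, calculate Y = (Fm′ − F)/Fm′ and relative electron transport as 0.5 × Y × E. Compare treatments' photophysiology only while transport is measurable. A ratio without a curve supports only the statement that variable fluorescence remains.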